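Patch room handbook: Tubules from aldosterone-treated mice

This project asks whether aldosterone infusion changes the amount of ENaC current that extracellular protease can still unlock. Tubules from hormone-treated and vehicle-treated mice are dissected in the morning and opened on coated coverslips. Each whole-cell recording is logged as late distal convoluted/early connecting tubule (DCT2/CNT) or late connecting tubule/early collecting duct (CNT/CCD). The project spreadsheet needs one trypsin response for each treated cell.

1. Put 2 µg/ml soybean trypsin inhibitor in trypsin-free baths, because stray enzyme activates channels early.
2. Cycle 4 µM amiloride every two minutes throughout, with complete washout. Each unblocked-minus-blocked difference, ΔI, gives a fresh measure of ENaC current.
3. Collect two baseline cycles. Use the second, at −1 minute, because it lies closest to treatment.
4. Start 20 µg/ml trypsin in both lines at zero, and **always read at +3 minutes**. Never wait for leveling off, since the response usually decays after a maximum at 3–5 minutes.
5. Record identically timed mock exchanges in separate cells for each segment and infusion group, because CNT/CCD current grows even without enzyme.
6. Enter **ΔI(+3)/ΔI(−1) minus the matching mock cells' mean ratio**, which removes that growth. Include absolute currents, as small baselines give noisy ratios.
7. Record past five minutes and overlay treated and mock traces, since real activation should clearly outpace drift.

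This schedule originates from a single laboratory. If your pilots peak elsewhere, move the reading for every group before starting.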